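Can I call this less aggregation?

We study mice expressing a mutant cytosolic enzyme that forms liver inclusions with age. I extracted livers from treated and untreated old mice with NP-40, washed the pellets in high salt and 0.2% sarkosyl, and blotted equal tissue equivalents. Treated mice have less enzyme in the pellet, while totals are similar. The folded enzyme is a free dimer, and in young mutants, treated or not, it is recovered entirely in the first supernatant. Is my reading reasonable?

Yes. The time to distrust this reading is when the healthy protein binds something large, such as F-actin. Actin survives washes like yours and can carry its partners into the pellet. A weaker band may then reflect lost binding, even while scarce aggregates increase. Such targets need a harsher preparation, shown to remove the partner while keeping a known aggregate.

Your folded enzyme is a free dimer, and none of it pellets in young animals under either condition. There is therefore no normal insoluble pool to confuse with the inclusions. Keep your protocol, since harsher washing could cost you real aggregates for no gain.

Quantify pellet and total bands within the linear range of detection. For each mouse, divide the pellet signal by the total signal, correcting for the share of each fraction loaded. Compare these ratios between groups with the mouse as the unit of replication, and give a confidence interval. If the decrease holds, report that treated livers contain less detergent-insoluble enzyme, consistent with reduced aggregation.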